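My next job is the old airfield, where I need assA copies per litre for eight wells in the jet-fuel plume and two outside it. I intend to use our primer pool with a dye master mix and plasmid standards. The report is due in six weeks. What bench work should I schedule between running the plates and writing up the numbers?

I'll book the gel and Sanger read, but with clean blanks they only settle presence. An assA product can pass both and still yield mostly unconfirmed clusters after reamplification and deep sequencing. Cluster tallies wouldn't tell me about inflation either. I need the share of molecules that are target, since the dye counts everything double-stranded.

So I mustn't discard the plates. I'll clone product straight from the highest-count well and one outside well, with no extra PCR, and sequence about 20 clones apiece. The outside well is only a baseline, as it could carry real assA.

Then I'll query a general database with both DNA and protein sequences, read the annotations, and calculate the proportions of target, clearly unrelated and unmatched clones.

If they are mostly assA and the gel has no extra bands, my numbers stand. Many unrelated inserts would mean probable inflation, and I'd try redesigning the primers and recheck their coverage and specificity. My draft will say "apparent copies that may be inflated", with no mention of "conservative", until the product passes.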